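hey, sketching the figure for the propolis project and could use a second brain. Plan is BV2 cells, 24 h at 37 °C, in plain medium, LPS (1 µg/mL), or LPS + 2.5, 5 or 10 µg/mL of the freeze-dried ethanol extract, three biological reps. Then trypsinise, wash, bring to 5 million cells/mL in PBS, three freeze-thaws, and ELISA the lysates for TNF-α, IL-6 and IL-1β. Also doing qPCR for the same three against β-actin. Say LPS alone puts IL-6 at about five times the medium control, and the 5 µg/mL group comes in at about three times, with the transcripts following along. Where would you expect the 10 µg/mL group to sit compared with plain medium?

I'm starting with what the ELISA sees. After trypsinising and washing, the secreted cytokine is gone, so the signal is IL-6 still inside the cells at 24 hours. That pool could shrink because cells make less or because they export it faster. If propolis weren't suppressing production at all, though, I'd expect the transcripts to stay at the LPS level. They fall along with the protein, so reduced production is the simpler reading.

Could cell loss or the extract itself fake the drop? Bringing every sample to 5 million cells/mL largely removes differences in cell number, and washing removes most of the free polyphenols that might disturb the ELISA. Neither would readily explain a matching fall in IL-6 transcript relative to β-actin. Leaky, dying cells could pull the top dose artificially low, but 10 µg/mL is a modest concentration of crude extract, and nothing here suggests that much damage.

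That leaves the extrapolation. With medium set at one, LPS adds four units, and 5 µg/mL removes two of them, so that dose is about half-maximal if full suppression is possible. On a simple saturating curve, doubling the dose removes about two thirds of the excess, leaving roughly 2.3 times control. A curve twice as steep leaves about 1.8 times. Reaching baseline would take a straight-line decline or a very steep response, which is possible but less likely.

I'd sketch the 10 µg/mL bar at about twice plain medium, with a rough range of 1.5 to 2.5 times, below the 5 µg/mL group and probably still a little above control. I'd expect the transcripts to move the same way, though not necessarily by the same factor, and I'd label the protein axis as cell-associated IL-6.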